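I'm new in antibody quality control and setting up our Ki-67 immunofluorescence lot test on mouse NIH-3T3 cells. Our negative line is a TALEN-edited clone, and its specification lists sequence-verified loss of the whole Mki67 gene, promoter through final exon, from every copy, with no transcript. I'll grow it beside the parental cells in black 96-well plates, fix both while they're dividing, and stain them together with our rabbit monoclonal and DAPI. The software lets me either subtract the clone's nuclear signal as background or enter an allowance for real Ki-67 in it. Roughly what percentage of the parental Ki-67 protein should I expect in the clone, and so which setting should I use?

The point to scrutinise is whether this knockout can still make any of the protein. Edited lines sometimes do. A small TALEN-induced frameshift can be bypassed by exon skipping or a downstream translation start, leaving a shortened product that a monoclonal still recognises. With a gene as large as Mki67, that would be a fair concern if the specification described only a disrupted early exon.

It describes something much stronger. The gene is absent from promoter through final exon, so there is no coding sequence left to splice around or restart within. NIH-3T3 cells are aneuploid, which makes an overlooked allele the next candidate, but the sequence verification covers every copy and the absence of transcript independently agrees. Protein inherited from the original edited cell would have been degraded and diluted away during clonal expansion. I find no credible source of residual Ki-67.

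Nor should the clone's ability to divide raise suspicion. Ki-67 marks proliferating cells, but mouse cells can proliferate without it. Fixing both lines during growth is appropriate, because it gives a strong parental signal and avoids the drop in expression that accompanies quiescence.

The clone will probably still show some nuclear fluorescence, from autofluorescence, nonspecific secondary binding or cross-reactivity of the primary. That is precisely what a negative line should measure, and matched cells stained together on the same plate estimate it well. Loss of Ki-67 can alter chromatin organisation, but DAPI will still define the nuclei adequately. Entering an allowance would credit part of the nonspecific signal as true antigen and could flatter a poor antibody lot.

Expect 0% of the parental Ki-67 protein in the clone, and use the setting that subtracts its nuclear signal as background. Given the verified deletion of every copy, I am very confident of this, and your test can proceed as planned.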